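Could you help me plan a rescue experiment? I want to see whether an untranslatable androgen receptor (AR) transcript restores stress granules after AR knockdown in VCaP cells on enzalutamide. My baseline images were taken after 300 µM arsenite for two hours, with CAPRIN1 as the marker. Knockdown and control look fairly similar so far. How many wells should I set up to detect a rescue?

Establish a knockdown deficit at about 20 µM arsenite before choosing well numbers. AR knockdown only postpones assembly, with the gap visible at 30–60 minutes, closing near 75 and absent above roughly 100 µM, so your conditions probably leave nothing to rescue. Sensitize cells with 10 µM enzalutamide for 24 hours. In control-siRNA cells, find the lowest arsenite dose from 10 to 100 µM that gives granules with drug while either treatment alone gives none. Then fix both groups at 30, 60 and 75 minutes. These settings come from one line and one siRNA, so verify with another siRNA and size the rescue from your own early gap.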